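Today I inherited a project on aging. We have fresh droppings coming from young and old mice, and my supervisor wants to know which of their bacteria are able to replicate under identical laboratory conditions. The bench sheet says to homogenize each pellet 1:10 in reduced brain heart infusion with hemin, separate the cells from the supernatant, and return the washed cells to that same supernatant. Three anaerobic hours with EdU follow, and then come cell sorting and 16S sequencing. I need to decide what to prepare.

The word "supernatant" makes me pause. When feces are diluted tenfold in buffer, the liquid left over gives essentially no EdU labeling, probably because bacteria cannot replicate in it. One then has to mix it 1:1 with broth. But this sheet disperses the pellets in broth from the start. My supernatant will be about nine-tenths rich medium, already beyond the half that would be needed. I can use the sheet as written.

I will work in the anaerobic chamber up to fixation. After homogenizing, I will clear debris at 700 × g for one minute, then collect the cells at 6,000 × g for three minutes and keep the liquid. I will wash and resuspend the cells in reduced PBS and dilute them 1:10 into the saved liquid. Each mouse gets one tube with 20 µM EdU and one without, both held at 37°C for three hours. The customary pure-broth tube will run beside them.

Next I will fix everything in 40% ethanol, click with 5 µM far-red azide, wash, and stain with SYBR Green. The labeled fraction is the positive share of DNA-stained cells, less that share in the clicked tube without EdU. Cohorts differ, so I need this number for both ages before reserving the sorter. The time to reserve is target cells ÷ (labeled fraction × event rate × recovery).

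For sequencing I need the original community, the unsorted incubated community, the positive cells and a sheath fluid blank. Incubation itself shifts composition, so I will compare the positives with the incubated community.

This gives my supervisor replication potential in the laboratory, as requested. I will note that it favors abundant, fast growers, and that an absent taxon tells us little until we know it can incorporate EdU.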